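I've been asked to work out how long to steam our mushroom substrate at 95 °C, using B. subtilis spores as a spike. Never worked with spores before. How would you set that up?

I'd run a time course with spiked packets at the centre of your largest bag, in a full load. Agree on the target first, say a five-log reduction.

1. Buy a counted B. subtilis spore suspension, which saves making your own. Ask for lightly washed, plate-grown spores if available, since highly purified ones can die faster in wet heat and suggest too short a hold. That gap is uncertain in substrate, so use one lot throughout and remeasure if the preparation changes.
2. Log the core temperature in a trial run, since warming up can take hours.
3. Mix spores into 10 g portions of autoclaved substrate at normal moisture, aiming for 10 million per gram. Seal them in thin, heatproof pouches with strings attached for quick retrieval.
4. Pull three pouches at 0, 15, 30, 60, 120 and 240 minutes after the core levels off near 95 °C, and chill them in iced water. Keep unheated spiked and unspiked controls.
5. Shake each portion in 90 mL of peptone saline, plate tenfold dilutions on tryptic soy agar, and count after 24 and 48 hours at 30 °C.
6. Plot log survivors against time. The minutes per tenfold drop give the D-value, so hold for five times that if the line is straight. If it bends, read off the five-log time directly. Repeat in three runs, take the slowest, and add the warm-up time and a margin for batch variation.

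Native spores can be tougher than your spike, so confirm with ordinary bags, incubated with and without spawn. If they spoil, steam longer or pressure sterilise. Plain straw usually needs only pasteurising, where surviving Bacillus is expected.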